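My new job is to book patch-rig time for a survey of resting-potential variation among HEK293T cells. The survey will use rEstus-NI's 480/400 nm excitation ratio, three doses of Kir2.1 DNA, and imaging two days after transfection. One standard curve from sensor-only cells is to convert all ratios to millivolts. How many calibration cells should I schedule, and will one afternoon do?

Before counting, I notice that my standards lack something that all my samples contain. If that ingredient changes the probe's response, extra standards only make the wrong curve more precise. If its amount varies, the error will vary too and pass for biology.

For me the ingredient is Kir2.1, which differs between doses and between cells. It compresses this sensor's response, moves the midpoint from about −100 toward −50 mV at strong expression, and distorts excitation ratios too. It probably presses against the sensor, since suppression survives clamping and needs no ion flow. I could end up reporting differences in sensor behaviour as differences in resting potential.

So I can't budget for a single curve. I'll book a pilot covering sensor alone and all three doses, at the survey's time after transfection. I'll clamp from −120 to +80 mV, record both wavelengths, and plot each cell's response against current density at −120 mV. Matching doses won't remove variation within a dish, so I'll also try the A79W sensor, which loses only about 14% instead of half. Then I'll set replicate numbers from the remaining scatter, and reserve separate calibration sessions for each Kir2.1 level.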